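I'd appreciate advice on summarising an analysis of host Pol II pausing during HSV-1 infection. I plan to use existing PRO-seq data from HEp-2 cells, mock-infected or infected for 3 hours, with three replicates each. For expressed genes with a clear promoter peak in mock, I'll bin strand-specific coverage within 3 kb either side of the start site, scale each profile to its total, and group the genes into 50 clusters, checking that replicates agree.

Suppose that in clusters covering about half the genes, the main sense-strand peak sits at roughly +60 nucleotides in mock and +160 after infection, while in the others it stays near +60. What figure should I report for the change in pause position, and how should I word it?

If the reported shift proved wrong despite agreeing replicates, the cause would have to be systematic. One candidate is that HSV-1 disrupts termination, letting polymerases from upstream genes enter these windows. However, such read-in produces broad coverage on both sides of the start site. To move the maximum, it would need to form a local peak at +160 taller than the normal pause in half the genes. That is unlikely, especially at 3 hours, and substantial read-in would show in the upstream sense coverage already being plotted.

Scaling is another candidate because it hides absolute changes. It cannot move a gene's maximum, but +160 could become dominant partly through loss of signal at +60. This limits claims about polymerase numbers without altering the positional result.

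The figure to report is a downstream shift of about 100 nucleotides in about half the analysed genes, with precision limited by bin width. An overall mean of 50 would describe neither group. Suitable wording is: "At 3 hours after infection, the main promoter-proximal Pol II peak shifted approximately 100 nucleotides downstream, from about +60 to +160, in clusters comprising roughly half the analysed genes, and remained near +60 in the rest."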